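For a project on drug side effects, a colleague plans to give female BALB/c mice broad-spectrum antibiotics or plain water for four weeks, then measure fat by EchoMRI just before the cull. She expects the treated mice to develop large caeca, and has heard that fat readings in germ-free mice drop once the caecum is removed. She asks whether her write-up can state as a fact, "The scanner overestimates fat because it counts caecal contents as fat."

She can offer that as the likely explanation, but cannot state it as fact. What is known is that germ-free fat readings fall by roughly 5% to 50% after the animal is killed and the caecum removed, and that the paired readings correlate poorly. Those scans compare a living mouse with an opened carcass, so death, dissection or real fat leaving with the caecum could also change the result. Indeed, the same procedure raises readings in conventional mice, by much more than death alone does, and the reason is unknown. Rescanning her own carcasses would therefore neither prove the cause nor dependably correct the values.

The effect is also known specifically in young adult, chow-fed C57BL/6J males. For antibiotic-treated BALB/c females, it is a reason to check the scanner and to build the comparison on dissected fat, which contains no caecal material.

She should keep the live scans and staff the cull with two people. The first records body weight, then takes out and weighs the full caecum. The second, kept unaware of treatment and caecal size, removes and weighs the interscapular brown, inguinal white and visceral white fat along predefined boundaries. This is a workable, partial measure of fat, without being proven more accurate than a scan.

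She should compare each depot in grams and see whether treatment changes body size. If so, the model to try first is depot mass = intercept + treatment effect + slope × size, using body weight minus caecal weight for size. That subtraction improves the covariate but does nothing for scanned fat.

Next, she should graph scanned fat against total depot weight for each arm. Treated mice reading higher or more variably at the same depot weight would suggest caecal interference.

I recommend replacing her sentence with this: "Fat readings in germ-free mice fall variably after death and caecum removal, probably because caecal contents register as fat, although the procedure may also affect them. We therefore chose blinded depot weights as our primary index of adiposity."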